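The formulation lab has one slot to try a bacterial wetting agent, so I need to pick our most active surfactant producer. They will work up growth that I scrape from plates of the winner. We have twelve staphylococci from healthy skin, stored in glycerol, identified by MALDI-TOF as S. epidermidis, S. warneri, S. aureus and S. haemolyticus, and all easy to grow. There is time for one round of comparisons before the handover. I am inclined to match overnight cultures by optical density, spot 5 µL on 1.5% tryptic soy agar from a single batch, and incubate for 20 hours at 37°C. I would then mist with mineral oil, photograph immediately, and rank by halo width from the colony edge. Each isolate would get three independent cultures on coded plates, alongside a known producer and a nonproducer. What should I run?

The halo reports surfactant that has left the colony and travelled across the agar, but the formulation lab will receive only what comes up on my scraper. Those two portions need not rank the isolates alike. The likely agents in staphylococci are phenol-soluble modulins, amphipathic peptides that can spread, aggregate or stick to cells. An isolate making a mobile product could give the widest halo while leaving most of it in the discarded plate, and one making a stickier product could look mediocre while yielding the richest paste. I do not know that the order would change, but across four species it is a real risk, and I have no second round.

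The other weaknesses look manageable. One agar batch and immediate photographs limit variation in the surface and droplets, while coding and independent cultures cover reader bias and chance. Measuring from the colony edge partly allows for colony size. None of that helps with the mismatch, since a misleading halo could be perfectly reproducible. Testing broth supernatants would not help either, because I would again be scoring released material, this time from different growth conditions.

I will keep the twelve isolates, three cultures, coding and controls, but make the comparison on scraped growth. I will grow lawns on the same agar for 20 hours at 37°C, harvest them without oil exactly as for the handover, and suspend each at 50 mg wet mass per mL of water. After identical vortexing, I will place 10 µL drops of twofold dilutions on Parafilm, leaving the cells in, and photograph their spread at one minute. The isolate that consistently spreads more than the nonproducer at the greatest dilution gets the slot, with drop diameter breaking ties. Its growth goes over labelled with the species and as live, potentially cytolytic material.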